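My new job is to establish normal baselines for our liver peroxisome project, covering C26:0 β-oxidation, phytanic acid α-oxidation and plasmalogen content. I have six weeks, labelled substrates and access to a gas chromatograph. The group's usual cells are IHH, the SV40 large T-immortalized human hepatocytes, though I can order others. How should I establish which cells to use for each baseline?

Whatever I choose will define normal for everyone after me. I'm tempted to check one marker and approve the whole organelle, but these functions have different requirements. A line can lose one and keep the rest, and its deficit would then become our standard.

Which requirements differ here? Catalase, the usual marker, arrives by PTS1 import. Both α-oxidation and plasmalogen synthesis need enzymes delivered by PTS2 import, and IHH is known to lack that route's receptor, PEX7. Catalase and β-oxidation would reassure me while two of my three baselines came out far too low. That knowledge rests on one stock, so I'll assume the defect and test ours.

I'll stain IHH and HepG2 for catalase and thiolase. Catalase dots with diffuse thiolase would indicate selective PTS2 failure. I'll also blot thiolase and alkyl-DHAP synthase, which are cleaved after import, so finding only the larger precursors would confirm it.

For the oxidation baselines I'll order HepG2. For plasmalogens I'll use control skin fibroblasts, since HepG2 can be very low, and accept our HepG2 stock for that purpose only if it measures up in the same run.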